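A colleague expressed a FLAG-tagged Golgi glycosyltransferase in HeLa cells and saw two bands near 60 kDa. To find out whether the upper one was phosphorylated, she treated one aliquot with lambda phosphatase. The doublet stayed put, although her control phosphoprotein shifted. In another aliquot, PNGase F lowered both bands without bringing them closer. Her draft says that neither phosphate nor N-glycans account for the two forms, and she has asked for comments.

Repeat the phosphatase treatment on deglycosylated protein before keeping that sentence. An N-glycoprotein doublet can withstand each enzyme separately and still merge when given both. Glycans may mask a small shift, or the phosphate may be inaccessible until the protein is unfolded and deglycosylated. Your control proves enzyme activity but excludes neither possibility.

Divide one lysate into mock, phosphatase, PNGase F and double digests. Denature them all, counter the SDS with nonionic detergent, run the PNGase F step, and then run the phosphatase step with its cofactors. Keep buffers and incubations identical, include protease inhibitors, and leave out phosphatase inhibitors.

On a gel that resolves the smaller forms, compare PNGase F alone with the double digest. If two bands become one with roughly their combined signal, phosphorylation probably explains the gap. Inactivated phosphatase should leave them apart. If the pair survives complete digestion, consider cleavage, O-glycans or alternative initiation, though resistant phosphate remains possible.

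Nobody knows how often this false negative occurs. Until you have those lanes, call the role of phosphorylation unresolved.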